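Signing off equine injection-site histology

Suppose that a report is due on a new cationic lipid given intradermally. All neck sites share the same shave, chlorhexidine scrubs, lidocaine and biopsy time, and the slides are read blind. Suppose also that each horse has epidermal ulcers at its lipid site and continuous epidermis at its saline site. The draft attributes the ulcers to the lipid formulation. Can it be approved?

1. Look at the controls first. Shaving and scrubbing can leave horse skin microscopically ulcerated without any injection, so ulcers implicate a formulation only when they exceed those at equally prepared sites. Here, the saline sites have none.

2. Note the matched handling. Preparation, anaesthetic and timing are shared, and the reader is blinded, so these do not explain ulcers confined to the lipid sites.

3. Accept the ordinary interpretation. The necessary comparison is already in hand, and no extra biopsies are needed. Approve the report, attributing the ulcers to the formulation under the conditions tested.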